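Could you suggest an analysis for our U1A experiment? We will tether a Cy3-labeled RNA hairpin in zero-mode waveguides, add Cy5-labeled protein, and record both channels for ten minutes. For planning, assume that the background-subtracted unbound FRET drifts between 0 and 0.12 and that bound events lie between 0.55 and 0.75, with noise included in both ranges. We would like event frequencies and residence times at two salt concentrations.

A standard midpoint cutoff suits this experiment. Drift deserves a moment's thought in waveguides, where the acceptor sometimes climbs without any fall in the donor. If that carries the unbound FRET near or across the cutoff, false events can appear, and each call must then be backed by a donor drop.

Your ranges rule that out. The states center on about 0.06 and 0.65, giving a midpoint near 0.35. The baseline tops out at 0.12 even with noise, and bound events go no lower than 0.55, so the drift cannot move either state across the line.

Here is the plan.

1. Subtract background and remove donor blinks and everything after donor bleaching.
2. Calculate A/(A + D) for each frame from the acceptor intensity A and donor intensity D.
3. Treat each continuous run above 0.35 as one event, and take its duration as the residence time.
4. Divide the number of arrivals by the total unbound time to get the binding frequency.

Use 0.35 at both salt concentrations, with no trace-by-trace adjustment.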